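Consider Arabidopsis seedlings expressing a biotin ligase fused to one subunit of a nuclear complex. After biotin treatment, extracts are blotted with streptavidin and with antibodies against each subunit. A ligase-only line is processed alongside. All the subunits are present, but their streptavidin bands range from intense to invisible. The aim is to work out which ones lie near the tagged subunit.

The ligase releases reactive biotin that reaches roughly 10 nm. A band grows with the number of molecules in that zone, their exposure to the reagent, and the chance that exposure leaves biotin attached. These contributions multiply, giving a rough guide:

signal ≈ nearby amount × proximity factor × ability to accept biotin.

Ordering subunits by brightness assumes that the other factors are equal. Yet if the last factor approaches zero, no degree of closeness produces a strong band, even for the bait.

That factor belongs to the protein receiving the label, which suggests the test. Put the ligase on an invisible subunit, so that detection now depends on the original bait accepting biotin. Confirm localization, identify bands with aligned antibody strips, and discount those in the control.

Strong labeling of the original bait supports proximity. If the new fusion and its untagged counterpart remain faint, that subunit is probably a poor substrate. Good self-labeling raises tag position or abundance as explanations, and two negatives settle nothing. The relation is qualitative and cannot yield distances.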